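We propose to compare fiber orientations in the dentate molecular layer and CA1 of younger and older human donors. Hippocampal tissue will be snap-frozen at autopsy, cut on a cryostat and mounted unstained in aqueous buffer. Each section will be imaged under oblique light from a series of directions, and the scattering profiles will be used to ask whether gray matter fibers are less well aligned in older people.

The usual approach is to finish preparing a section and then scan it, and its weakness appears when that preparation includes removing paraffin. In at least some thin, formalin-fixed human brain sections, unstained gray matter gives orientations in wax and ceases to give them after xylene. Such material is best scanned before dewaxing. Our tissue goes from freezer to cryostat to buffer and meets neither wax nor xylene, so the ordinary order of work applies.

1. Sections will be cut at one thickness and at matched levels of the hippocampus. We will record the cutting direction and keep the interval between mounting and imaging constant.
2. Exposure will be chosen on representative slides so that the brightest illumination direction stays below saturation. A diffuser image at each direction will be used to correct uneven lighting.
3. Slides will be coded and imaged in random order, at equal angular steps through 360°.
4. Fiber directions will be calculated from the midpoint between paired peaks in each pixel's profile. Folds, bubbles, ice damage and blade marks will be masked.
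5. An observer unaware of donor age will outline both regions and confirm that their profiles contain clear peaks. The percentage of pixels yielding a direction will be recorded.
6. Alignment will be measured in small tiles of fixed size, so that the curve of the hippocampus is not counted as disorder. Within each tile, we will double the angles, average their unit vectors and take the length of the result.
7. Tile values will be averaged by region and donor. Age groups will be compared with postmortem interval as a covariate, and differences will be reported with confidence intervals.

No additional preparation stage or earlier scan is needed. Each section will be imaged once, unstained and in buffer, under the standard frozen tissue workflow.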